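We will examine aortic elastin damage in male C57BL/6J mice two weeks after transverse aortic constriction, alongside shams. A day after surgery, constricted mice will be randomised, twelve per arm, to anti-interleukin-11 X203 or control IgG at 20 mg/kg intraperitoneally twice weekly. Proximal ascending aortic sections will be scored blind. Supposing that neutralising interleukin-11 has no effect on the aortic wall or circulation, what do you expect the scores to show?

The proximal ascending aorta lies upstream of the band and experiences the pressure rise immediately. A typical constriction adds roughly 40 to 60 mmHg to systolic pressure, and remodelling develops over days to weeks. Elastic lamellae are repaired very poorly in adults, so breaks accumulate. Two weeks should therefore reveal damage, although probably short of the severe destruction that would saturate a scoring scale.

One possible complication is an effect of the antibody load itself. A 25 g mouse receives 0.5 mg per injection, or about 2 mg over four doses, against an endogenous IgG pool of roughly several milligrams. Broad immunomodulation and saturation of FcRn recycling generally require around 1 g/kg, some fifty times each dose here. The control arm also receives the same load, so any small effect should be shared.

Another is injury from immune complexes formed only with X203. Plasma antibody should reach roughly micromolar concentrations, whereas interleukin-11 is picomolar or lower. The antibody will not run out, with a half-life of roughly a week against dosing every three or four days, and the scarce antigen limits complexes to trace amounts. These are very unlikely to damage the wall.

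The expected result is more elastin fragmentation in both constricted groups than in shams, with similar, overlapping scores for X203 and control IgG. Band tightness will produce scatter, but randomisation after surgery prevents it from systematically favouring either arm. Under the stated supposition, X203 should show no protection.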